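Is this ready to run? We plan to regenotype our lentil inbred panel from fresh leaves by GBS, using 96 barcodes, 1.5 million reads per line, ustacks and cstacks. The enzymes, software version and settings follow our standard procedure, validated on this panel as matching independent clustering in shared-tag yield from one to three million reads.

**Best answer:** Whenever per-sample results are folded into one catalogue, I ask what might vanish, because omissions resemble ordinary missing data. With some material, particularly when deeply sequenced, cstacks silently loses most shared tags. The fix then is to recluster pooled, sample-labelled consensus sequences with ustacks at `-m 1`, filter by presence, and collapse tags at least 98% identical before alignment.

That only pays where cstacks underperforms, though. Your validation covers the same lines, enzymes and software, and 1.5 million reads falls inside its range. You already have the comparison that would expose the loss, so go ahead with cstacks as written.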